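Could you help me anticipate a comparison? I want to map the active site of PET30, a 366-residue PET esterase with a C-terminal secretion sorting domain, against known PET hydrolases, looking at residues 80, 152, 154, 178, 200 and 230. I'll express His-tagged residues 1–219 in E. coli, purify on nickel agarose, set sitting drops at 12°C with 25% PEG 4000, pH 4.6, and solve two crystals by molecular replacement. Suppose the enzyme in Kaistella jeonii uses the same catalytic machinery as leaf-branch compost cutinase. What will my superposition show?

Let's draw the sequence as a line and mark what shared machinery requires. Leaf-branch compost cutinase (LCC) uses Ser165, Asp210 and His242, with the backbone amides of Tyr95 and Met166 forming the oxyanion hole. If we line up your positions by spacing, 152 and 154 flank a likely serine at 153, the aspartate falls near 198, and 230 matches the histidine. We should confirm that by alignment, but the constant offset of twelve is persuasive.

Now we draw the construct, and it stops at 219. Residue 230 isn't in the protein we are making. Could we still be removing only the sorting domain? A hydrolase domain of this family runs to roughly 260 residues after its signal peptide, and continues for several dozen beyond the catalytic histidine. So we are cutting into the enzyme itself, losing the histidine loop and the final strands and helices.

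How much would that cost us? A floppy tail would be harmless, but these pieces complete the central sheet and cover hydrophobic core. We would most likely get insoluble or poorly folded protein and no useful crystals. Even if the fragment crystallised, its triad would be incomplete, and the neighbouring loop around 198–200 could be displaced. Molecular replacement cannot supply missing atoms.

So we probably won't have a superposition, and at best we will see five of the six positions, with nothing opposite His242. That gap would say nothing about the native enzyme. Let's instead end the construct in the linker before the sorting domain, roughly at residue 290–300, checking the boundary against a predicted structure and omitting any signal peptide. After confirming esterase activity and rescreening crystallisation, we should see the triad overlay closely, with 80, 152, 154, 178, 200 and 230 probably matching LCC's Tyr95, His164, Met166, Trp190, Val212 and His242, though the binding side chains may differ.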